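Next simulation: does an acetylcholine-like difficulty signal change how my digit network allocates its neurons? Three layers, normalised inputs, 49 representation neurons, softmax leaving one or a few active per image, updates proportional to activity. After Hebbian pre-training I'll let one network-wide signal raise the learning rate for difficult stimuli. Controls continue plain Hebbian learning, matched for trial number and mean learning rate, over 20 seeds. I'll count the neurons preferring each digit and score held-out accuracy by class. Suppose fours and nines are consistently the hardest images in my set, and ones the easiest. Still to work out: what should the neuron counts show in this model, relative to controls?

In competitive Hebbian learning, neurons gather where the input supplies the most updates. Raising the learning rate for difficult images acts much like presenting them more often. Fours and nines therefore pull harder on the weights, and matching the mean learning rate leaves easy images pulling less than they do in controls.

If the conclusion were wrong despite those controls, one hidden cause could be the softmax, which both conditions share. It confines the global signal to one or a few winners, so a benefit might seem to come from that targeting alone. However, controls have exactly the same targeting. Competition determines which neurons learn, while the signal determines which images count most, so a difference between conditions is still caused by the signal. Dependence on sparse activity limits how far the result generalises, but it is part of the mechanism being tested.

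The other candidate is that pre-training locks the allocation in place, because a neuron that never responds to a four cannot be drawn towards one. To abolish the effect, neurons would need almost no activity outside their preferred class. That is unlikely with 49 neurons covering overlapping digit shapes. Those tuned to similar digits, such as sevens, will sometimes win difficult fours and nines and can drift across. Neurons for ones are more isolated, so they may be slow to leave.

The counts should show more neurons preferring fours and nines than in controls, at the expense of easier digits, with ones likely to lose some share. From an average of about five neurons per digit, a rough expectation is one or a few extra for each hard class, clearest in the average across seeds. Held-out accuracy on fours and nines should improve modestly, with little loss on ones, although the reallocation is more certain than an overall accuracy gain.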